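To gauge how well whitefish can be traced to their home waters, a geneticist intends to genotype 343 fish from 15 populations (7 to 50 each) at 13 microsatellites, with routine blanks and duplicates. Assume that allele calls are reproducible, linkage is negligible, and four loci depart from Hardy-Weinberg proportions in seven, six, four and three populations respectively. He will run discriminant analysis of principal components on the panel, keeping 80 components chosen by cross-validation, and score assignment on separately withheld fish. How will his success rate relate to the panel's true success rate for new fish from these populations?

If the reported rate proved wrong despite clean blanks and duplicates, the likeliest unseen cause would be that the withheld fish resembled the training fish more than future fish will. A population sampled from one haul of siblings, for example, would put relatives on both sides of the split, and the model would partly recognise families. However, close kin would have to make up a substantial share of the samples to shift the overall rate much. That is unlikely in ordinary collections of adult whitefish, and nothing here suggests family sampling.

The Hardy-Weinberg departures might look like another culprit, since null alleles can produce perfectly reproducible calls. But discriminant analysis of principal components does not assume Hardy-Weinberg proportions. Null alleles or mild substructure would affect training, withheld and future fish alike, so any loss of accuracy is already included in his score.

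Keeping 80 components is generous when some populations have only seven fish, and it could make reassignment of the training fish look much too good. Withheld fish get no such benefit, because overfitting shows up as errors on them. With the components chosen and fitted on the training fish, as a separately withheld set implies, there is no route to appreciable inflation.

His success rate should therefore be an approximately unbiased estimate of the true rate for new fish from these populations, sampled in similar proportions. It may be slightly conservative relative to a final model trained on all 343 fish. The main limit is precision: withholding about 70 fish would give a 95% margin of roughly ten percentage points at moderate success rates, and figures for the smallest populations will say very little individually. The plan is sound as it stands.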